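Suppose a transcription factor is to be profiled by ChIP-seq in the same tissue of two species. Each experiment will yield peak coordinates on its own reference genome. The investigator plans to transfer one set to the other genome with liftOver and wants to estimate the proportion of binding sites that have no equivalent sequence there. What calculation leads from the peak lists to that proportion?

Peak coordinates cross between genomes through a computed alignment. The unmapped pile therefore holds both peaks without counterparts and any whose counterparts that alignment missed.

Apply two separately built sources on matching assemblies: liftOver with minMatch 0.1, and EPO with at least one base aligned to a target base. Of N peaks, suppose that liftOver places A, EPO places B, and both place C. There are then four classes: C shared, A − C from liftOver only, B − C from EPO only, and the remainder. Subtracting the first three leaves N − A − B + C, so the non-alignable proportion is 1 − (A + B − C)/N. This can never exceed either source's failure rate, and it is smaller than both whenever each places something the other misses.

Being placed once does not prove orthology. Recheck a few hundred liftOver failures and some successes at 10% aligned in both sources. Few recoveries justify liftOver alone, while conflicting positions or disordered genes call for trying a stricter threshold. Given many recoveries with matching neighbors and agreement on shared peaks, use the double failures as the non-alignable set.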